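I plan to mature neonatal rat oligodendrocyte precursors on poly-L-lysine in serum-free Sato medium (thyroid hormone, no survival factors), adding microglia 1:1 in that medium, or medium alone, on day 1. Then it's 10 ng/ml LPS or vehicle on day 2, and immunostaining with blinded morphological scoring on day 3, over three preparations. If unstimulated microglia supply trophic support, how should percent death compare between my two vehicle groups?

Thyroid hormone promotes differentiation of the precursors, and newly formed oligodendrocytes depend strongly on survival signals. In serum-free medium without added survival factors, an appreciable fraction should undergo apoptosis by day 3, so there is baseline death for microglia to prevent. Because you add the microglia in the same medium and give the controls medium alone, feeding is matched between the groups.

Microglia can also engulf dead cells, which could lower the scored percentage without saving any. That pushes in the same direction as trophic support, so it does not alter your prediction, and your existing images can separate the two: real rescue leaves more living oligodendrocytes per field, whereas clearance alone does not. Score only oligodendrocyte-marker-positive cells so that microglia stay out of the denominator.

If unstimulated microglia supply trophic support, percent death should be lower in the vehicle-treated co-cultures than in the vehicle-treated oligodendrocytes alone, with more surviving cells. The size of the gap will depend on baseline death in each preparation, so compare the groups within preparations.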